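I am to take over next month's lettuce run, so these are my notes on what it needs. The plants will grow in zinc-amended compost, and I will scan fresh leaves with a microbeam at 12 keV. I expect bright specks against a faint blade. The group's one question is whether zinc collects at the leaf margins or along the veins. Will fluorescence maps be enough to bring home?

Bright specks in a zinc-rich leaf make me think about adding a bulk spectrum. I know that in contaminated spinach the hotspots can suggest histidine as the ligand while ground leaf suggests malate, even though spectra on and off the hotspots look fairly similar. If I had to say what binds most of the zinc in this lettuce, I would check for that, using the same calibration and standards throughout.

But I only have to say where the zinc is. The zinc K edge is near 9.66 keV, so at 12 keV I am well above the region where the ligand shapes the absorption. The fluorescence will track zinc in any chemical form, and grinding a leaf would erase the very positions I am after.

What I need is ordinary careful mapping. I will cover margins, veins and the blade between them, subtract the background, and allow for thickness so that a thick midrib does not pass for enrichment. I am booking the time for maps alone.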